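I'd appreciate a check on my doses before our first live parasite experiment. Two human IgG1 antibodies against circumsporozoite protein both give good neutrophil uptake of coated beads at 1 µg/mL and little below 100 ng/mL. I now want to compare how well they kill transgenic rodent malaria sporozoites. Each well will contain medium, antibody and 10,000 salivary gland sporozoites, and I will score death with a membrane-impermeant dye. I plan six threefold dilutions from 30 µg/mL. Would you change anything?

Keep your range. Much lower doses are called for when the readout is neutrophil uptake of live sporozoites, because potent antibodies can drive that process at a few ng/mL, well under their bead threshold. Your wells contain no neutrophils, and you are measuring direct killing. That generally takes far more antibody, from hundreds of ng/mL into the µg/mL range, so a low ng/mL series could miss it altogether.

1. Prepare final concentrations of 30, 10, 3.3, 1.1, 0.37 and 0.12 µg/mL for each antibody. Use preservative-free stocks and match the amount of stock buffer across wells.
2. Include untreated parasites to measure spontaneous death, an irrelevant human IgG1 at 30 µg/mL to reveal nonspecific effects, and heat-killed parasites to define positive staining.
3. Distribute one parasite preparation among replicate wells, keeping the count and volume constant. Test both antibodies together, since sporozoites lose viability after dissection.
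4. Incubate all wells at 37°C for the same period, using your laboratory's usual interval over which untreated parasites remain healthy.
5. Add the dye and read the wells in a balanced order, so that one antibody's samples do not all wait longer. Record total recovered parasites as well as the dye-positive fraction, because clumping or fragmentation can distort the count.
6. Correct for background. Percent specific killing equals 100 × (treated dead fraction − untreated dead fraction) ÷ (1 − untreated dead fraction).
7. Plot killing against log concentration. Extend downward if the lowest dose still kills strongly, and report a midpoint only if the curve defines one. Repeat with an independent parasite preparation.

Antibodies differ in their ability to kill directly, and similar bead uptake does not guarantee similar killing. Your proposed series is a sound first test of whether these two differ.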